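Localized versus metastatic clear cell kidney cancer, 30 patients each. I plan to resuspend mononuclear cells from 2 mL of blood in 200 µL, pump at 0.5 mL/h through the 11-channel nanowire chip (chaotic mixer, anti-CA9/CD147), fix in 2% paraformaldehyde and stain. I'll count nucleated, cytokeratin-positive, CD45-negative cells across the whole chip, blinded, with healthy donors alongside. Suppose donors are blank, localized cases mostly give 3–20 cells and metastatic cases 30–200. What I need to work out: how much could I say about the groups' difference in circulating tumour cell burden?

The count responds to cells that survive mononuclear separation, stick to the chip and stain for cytokeratin without CD45. If no tumour cells were present, patients should resemble the blank donors. Leukocytes can bind through CD147, but CD45 excludes them, and illness-related miscalls would have to reach dozens per sample to explain the metastatic counts.

Capture efficiency could in principle depend on the number loaded. However, 200 cells cover only about 0.06 mm², a negligible part of the chip, and each sample contains millions of mononuclear cells regardless of tumour burden. Such rare cells neither compete for sites nor protect one another from loss, so each has an independent chance of recovery. Low counts will be noisier, but should not be disproportionately depleted.

Cells with little cytokeratin or capture antigen could be missed, and their share may vary with stage. To create the whole difference, though, detection would have to be about ten times better in metastatic disease. That is unlikely with two capture antigens, and marker loss during progression would tend to narrow the gap.

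The results would support a substantially higher circulating tumour cell burden in the metastatic group, by roughly an order of magnitude: about 15–100 versus 1.5–10 detected cells per millilitre. The ratio of group medians is a reasonable estimate of that difference for cells bearing these markers, while the absolute counts are lower bounds because recovery is incomplete.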